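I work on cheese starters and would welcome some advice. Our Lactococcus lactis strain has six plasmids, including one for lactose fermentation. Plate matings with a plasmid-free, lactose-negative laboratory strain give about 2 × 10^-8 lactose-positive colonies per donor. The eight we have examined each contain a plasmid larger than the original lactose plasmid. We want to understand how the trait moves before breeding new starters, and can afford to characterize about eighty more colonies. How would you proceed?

What stands out is a frequency near 10^-8 from a donor with six plasmids. You may be selecting rare rearrangements, as the enlarged plasmid hints, and your recipient could be showing you only some of them. Eighty more colonies from that strain would inherit the same blind spot.

1. Above all, spread the effort over three lactose-negative, counterselectable lactococcal recipients of different lineages. Split each of about four independent donor cultures among them. Matching recA status or transfer frequencies would not guarantee matching products.

2. Take about 27 colonies per strain, covering all its matings, and test for the lactose genes and all six replicons. You need ln(0.05)/ln(1−p) independent colonies for a 95% chance of catching a class at proportion p, so stretch to 29 each to detect a 10% class within a strain. Report each strain separately and bring in a fourth if they differ.

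3. Run digests or long reads alongside the donor's plasmids. Two replicons in one molecule mean fusion. Another plasmid that has grown by acquiring the lactose genes suggests transposition. Finding just one replicon leaves open a helper that never arrived or was lost.

4. Electroporate representatives of every product into one plasmid-free host. Mate these with a common recipient and with the strain each came from, using distinct counterselection markers. A leap in frequency suggests that forming the product was the slow step, while no transfer suggests it needs assistance. Divide the initial frequency by the conjugative plasmid's own to approximate the rearrangement frequency.

5. Try the original lactose plasmid by itself, with the suspected helper, and with a transfer-defective version. Dependence is demonstrated if only the intact helper works. State the detection limit wherever nothing grows.

The evidence for recipient effects comes from one enteric donor, and results elsewhere are inconsistent. Your first two steps will check whether it holds in your lactococci, though the proportions won't tell you the rates in a cheese vat.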